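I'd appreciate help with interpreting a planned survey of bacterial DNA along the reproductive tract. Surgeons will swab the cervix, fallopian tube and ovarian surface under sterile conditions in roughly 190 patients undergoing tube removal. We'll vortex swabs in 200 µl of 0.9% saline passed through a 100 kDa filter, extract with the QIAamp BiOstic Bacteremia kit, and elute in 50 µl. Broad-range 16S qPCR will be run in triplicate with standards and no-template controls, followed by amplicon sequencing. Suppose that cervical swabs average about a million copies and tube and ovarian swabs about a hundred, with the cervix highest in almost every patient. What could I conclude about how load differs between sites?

The gap is about ten-thousandfold, so I'm asking whether any material or step could manufacture it.

The swabs, saline, kit reagents and theatre air can all add bacterial DNA. Filtering the saline removes cells and most long DNA, but does nothing about later additions, and no-template controls miss extraction background. That could easily supply a hundred copies. However, it is negligible against a million, and subtracting it would only widen the gap.

Could the upper samples be losing signal instead? Swabs retain cells, tubes and columns lose scarce DNA, and blood can inhibit PCR. Yet the filter never touches the specimen, saline is harmless to these measurements, and the kit is designed to remove blood inhibitors. Severalfold differences are plausible, but losing 99.99% in nearly every patient is not.

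I would conclude that bacterial DNA load is far higher at the cervix, by roughly four orders of magnitude per swab and possibly more. The tube and ovarian values, around two copies per microlitre of eluate, are near the quantification limit and best treated as approximate ceilings. They don't establish resident bacteria or a difference between tube and ovary, and any such claim would need sham swabs carried through extraction.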